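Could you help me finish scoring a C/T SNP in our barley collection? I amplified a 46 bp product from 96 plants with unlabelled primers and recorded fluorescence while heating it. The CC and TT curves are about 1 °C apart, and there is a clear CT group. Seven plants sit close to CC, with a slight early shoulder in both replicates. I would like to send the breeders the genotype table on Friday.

Scoring those seven as CC could erase real heterozygotes. If their T chromosome mismatches a primer, even at its 5' end, C can dominate the product and pull the curve toward CC. That explanation has only modest support, so hold the calls and test it.

First, design primers outside your product, spanning roughly 500 bp. Next, sequence one of the seven, a typical CT and a CC, and compare both binding sites with your assay primers. If either site varies, switch markers or move that primer, then revalidate and retype the collection.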